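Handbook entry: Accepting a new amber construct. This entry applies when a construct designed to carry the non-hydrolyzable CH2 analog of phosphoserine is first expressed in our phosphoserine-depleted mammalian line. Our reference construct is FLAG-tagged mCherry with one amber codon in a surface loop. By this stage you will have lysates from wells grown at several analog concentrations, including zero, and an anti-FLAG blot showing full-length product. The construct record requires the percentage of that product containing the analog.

Use a short Phos-tag run. Do not copy the timing used for phosphoserine, because it can diffuse the analog band until incorporation looks poor or absent.

1. Make serine, phosphoserine and analog standards of the protein in E. coli, and load them beside the lysates. Expect the analog to run highest by a wide margin, despite a higher second pKa that suggests weak binding. Support for this order is narrow, so every construct needs its own standards.
2. If the protein has native phosphorylation sites, add wild-type protein from the same cells. It may give several bands by itself.
3. Begin with an 8% Phos-tag gel at 25 mA for 100–120 minutes. Adopt the shortest run that gives a compact, well-separated analog standard. This step matters most, since the large shift appears early and further running spreads the band. Treat smearing by reducing the time first.
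4. Leave serine and phosphoserine unresolved. The calculation does not need them apart, and a second, longer gel can separate them if required.
5. Transfer the whole resolving gel, because trimming the top may discard the analog band.
6. Identify the upper band that aligns with the analog standard and is absent at zero analog. Record 100 × upper / (upper + lower) at each concentration. A remaining lower band is normal, and even generous dosing may leave about half the protein there.
7. Repeat the samples on ordinary SDS-PAGE. The bands should merge, showing that the shift depends on Phos-tag. Full-length product alone is no proof, since yields can be similar without analog.
8. Confirm the residue by tandem mass spectrometry, searching for analog, phosphoserine, serine and glutamine. Serine can come from dephosphorylation, and glutamine from near-cognate amber readthrough, especially with a mutant release factor that weakens termination.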